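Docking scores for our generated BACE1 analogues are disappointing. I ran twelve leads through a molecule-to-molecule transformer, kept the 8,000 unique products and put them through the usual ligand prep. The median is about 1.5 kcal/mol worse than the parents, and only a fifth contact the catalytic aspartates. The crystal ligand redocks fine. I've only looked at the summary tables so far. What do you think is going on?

Most likely the transformer has edited away the group that binds Asp32 and Asp228, usually a cyclic amidine or basic amine. Nothing tells it that this group matters, and losing it would explain both results.

Run a substructure search for each parent's binding group, then view about twenty poor poses beside their parents. What you see should separate three causes:

- If the group is missing, acylated or no longer basic, filter for the intact motif before docking. Should too few survive, check how the model was trained. Those trained on randomised, aligned SMILES pairs seem to preserve the start of the input, so write the binding core first, force that prefix if you can, and check retention on a few leads. If that fails or yours was trained only on canonical SMILES, fix the core and vary only substituents with a scaffold decorator or R-group enumeration.
- If it's intact but neutral, suspect ligand prep. Generate states over roughly pH 4.5 to 7.4 and retain the cation. Your redock only tests this if the crystal ligand went through the same prep from SMILES.
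- If it's intact and charged but points elsewhere, check for lost or inverted stereocentres and restore the parent configuration. Bulky additions may also clash with the flap, so try a second receptor structure with a different flap position.

Test the fix on a few hundred compounds alongside identically prepared parents, using a core or aspartate hydrogen bond constraint if poses still wander. Judge it by the best correctly posed analogues per lead, since most changes to a good lead worsen it. You already have about 1,600 making the contact, so start there.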